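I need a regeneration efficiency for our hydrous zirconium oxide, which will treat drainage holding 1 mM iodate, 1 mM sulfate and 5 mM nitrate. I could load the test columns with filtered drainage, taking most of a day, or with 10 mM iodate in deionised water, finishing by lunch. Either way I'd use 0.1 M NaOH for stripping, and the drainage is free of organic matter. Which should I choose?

Fouling is the usual objection to real water, but this is filtered and has no organics to coat the bed.

The quick route saves time by changing the chemistry of loading. That's harmless only if a solute ends up bound in the same way however it arrives, and a surface with mixed sites gives no such guarantee.

Raising iodate tenfold and removing sulfate would leave me with 12–20% that won't strip. I'd report an inefficiency that the drainage column would scarcely have.

So I'll spend the day. The stubborn residue varies with the feed and mostly disappears at lower iodate with sulfate, which probably keeps iodate off the strongest sites. I'll run drainage at its own pH through fresh oxide until the effluent levels at the inlet value, rinse briefly, strip exhaustively, and divide released by bound. Then I'll rinse, recondition with 0.1 M HCl and repeat several times, quoting the first cycle on its own.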